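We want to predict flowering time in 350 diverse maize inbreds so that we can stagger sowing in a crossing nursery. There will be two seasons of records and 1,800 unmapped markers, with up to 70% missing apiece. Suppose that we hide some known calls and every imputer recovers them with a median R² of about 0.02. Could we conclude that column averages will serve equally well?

You would be judging a whole by testing its parts separately. A calculation that draws on many weak clues can succeed although each clue looks hopeless, probably because their small contributions add up. Your test examines one marker at a time, whereas the flowering model draws on resemblance across all 1,800. The test may therefore undersell imputation, leaving you with worse sowing dates than you could have had.

So no, that result would show only that individual genotypes are poorly recovered. Random forest and similar methods tend to beat averages by most when gaps are plentiful and R² is at its lowest, although a gain for your trait isn't guaranteed. Build one matrix with averages and another with forests, leaving phenotypes out of the imputation. Run both through identical, repeated cross-validation folds, and use the one that better predicts held-out flowering times.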